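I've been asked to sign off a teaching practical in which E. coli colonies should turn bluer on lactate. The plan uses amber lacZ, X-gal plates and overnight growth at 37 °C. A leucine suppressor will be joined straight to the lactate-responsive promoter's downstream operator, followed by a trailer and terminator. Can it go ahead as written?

Tracing the RNA from its start, I see that part of the switch gets transcribed too. A product that needs precise ends then depends on the host tidying up something unnatural, which I can't take for granted.

My instinct is that RNase P will remove the operator like any leader, but that is wrong here. This extension abolishes the suppressor's activity, although the reason isn't known. Students would see pale colonies on both plates and decide that the promoter ignores lactate.

I'll keep the operator, since repression needs it, and add a hammerhead cleaving immediately before the tRNA's first nucleotide. That restores activity, while a native leader would be an untested guess. I need a scarless junction and a 5′ arm complementary to the tRNA's first several bases. Before the class, I'll plate both designs with and without lactate, beside a constitutive suppressor, and check that the colour difference is visible.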